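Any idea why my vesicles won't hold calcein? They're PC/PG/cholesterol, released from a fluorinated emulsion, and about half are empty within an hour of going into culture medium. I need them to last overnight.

My best bet is osmotic mismatch, since calcein and the NaOH used to dissolve it add more osmolality than people expect. These are the causes I'd check, in order:

1. The inside doesn't match the medium. Measure both and adjust the inner solution to within about 10 to 20 mOsm/kg of the medium, usually 280 to 340.
2. Serum proteins are extracting lipid. Use 30 to 40 mol% cholesterol, keep PG near 10% in the finished vesicles, and add 2 to 5% PEG2000-PE.
3. Residual surfactant or perfluorooctanol is weakening the membrane. Use the minimum releasing agent, collect away from the interface, and wash promptly.
4. Calcium and magnesium are making the vesicles stick and rupture. Lower the PG and block the wells with BSA. Krytox and magnesium preps can lose more PC than PG, leaving a higher PG fraction than you mixed. That's uncertain with cholesterol present, so if cations look responsible, check by LC-MS and adjust the starting mix.

To separate these, split one batch between matched buffer, serum-free medium and complete medium, and count filled vesicles at zero, one hour and overnight. Leakage everywhere suggests residue, in both media suggests osmolality or cations, and only in complete medium implicates serum. Include a red membrane dye so you can tell empty vesicles from lost ones, and keep everything at 37 °C.

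If they still leak, try POPC/POPG if you're using dioleoyl lipids. If calcein is only a marker, 10 to 70 kDa fluorescent dextran is much easier to retain.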